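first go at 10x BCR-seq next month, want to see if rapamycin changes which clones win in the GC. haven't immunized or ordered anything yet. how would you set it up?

I'd use a protein antigen such as HA in AddaVax, since NP responses are already dominated by VH186.2, leaving little room for different winners.

1. Pilot rapamycin at around 0.075, 0.3 and 1 mg/kg i.p. daily from day 7, after GCs form. Choose a dose that lowers phospho-S6 but leaves sortable GCs.
2. Compare five or six mice per arm against vehicle, harvesting draining nodes around day 21.
3. Order 5' gene expression, mouse BCR and Feature Barcode reagents, plus TotalSeq-C hashtags. The 3' kit won't give V(D)J.
4. Hashtag each mouse, sort total GC B cells and mix arms across lanes, aiming to recover 1,500 to 2,000 cells per mouse.
5. Compare clonal dominance, V gene usage and mutations at equal cell numbers, treating mice as the replicates.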